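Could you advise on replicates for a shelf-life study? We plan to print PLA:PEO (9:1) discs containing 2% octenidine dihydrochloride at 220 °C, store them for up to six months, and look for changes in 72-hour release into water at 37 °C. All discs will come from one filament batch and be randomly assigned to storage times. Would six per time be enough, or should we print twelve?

The usual fear is that batch differences will pass for ageing, but one batch with random assignment takes care of that. My concern is that your test liquid suits the ingredient you buy, while the discs contain whatever that ingredient becomes during manufacture. If processing lowers solubility, the liquid can limit the reading, and unlike samples all give much the same answer.

Here the process is printing and the liquid is water. Octenidine heated to about 220 °C can remain antimicrobial yet dissolve poorly, possibly because it loses HCl. Expect under 1% release in water from a blend that can give up nearly everything in surfactant. Fresh and stored discs could agree closely even if storage had changed the polymer, and twelve replicates would only make you more confident in an unsupported claim of stability.

Establish sink conditions, meaning ample spare dissolving capacity, for the heated drug before choosing a number. Give some powder the heat of your extrusion step plus five minutes at 220 °C. Measure its solubility at 37 °C in 2 wt% Tween 20, made from 20 g Tween and 980 g water. Use 20 mL per disc, or three times the drug load divided by that solubility if this is larger. Then run six fresh discs as a pilot, with water alongside, adding samples at 4, 8, 24 and 48 hours, since a nearly complete endpoint can hide a change in rate. Calculate your replicate number from the scatter in the Tween curves.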